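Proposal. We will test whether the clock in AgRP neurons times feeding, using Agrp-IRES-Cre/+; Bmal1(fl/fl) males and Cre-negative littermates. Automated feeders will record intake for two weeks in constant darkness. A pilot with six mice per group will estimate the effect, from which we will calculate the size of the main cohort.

Review. Handling often disturbs feeding records, but automated feeders remove that concern. Mine is that complete targeting is taken on trust, when untouched cells can carry on a population's work. Coverage can be very uneven: small tracer injections in developing mouse cortex miss the earliest-born neurons, and can reverse the apparent birth order.

If some AgRP neurons keep their clock, your pilot will understate the effect, and you may oversize the cohort or abandon it.

In CRH neurons, one copy of Crh-IRES-Cre can spare BMAL1 and corticosterone rhythms, presumably through incomplete recombination, whereas two remove the protein. Findings vary among laboratories, and for your driver this is only a suspicion. Before the pilot, score BMAL1 in individual AgRP neurons at both doses. If only two copies suffice, use Cre/Cre knockouts with Cre/Cre; Bmal1(+/+) controls, provided that the insertion preserves Agrp function and those controls are normal.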